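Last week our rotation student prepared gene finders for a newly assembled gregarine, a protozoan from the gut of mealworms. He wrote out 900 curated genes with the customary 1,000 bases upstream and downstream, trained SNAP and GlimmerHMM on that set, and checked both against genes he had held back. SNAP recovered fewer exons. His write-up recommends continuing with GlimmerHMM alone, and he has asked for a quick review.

Tune the flank length for each program before dropping either. SNAP can lose up to roughly ten exon points on long flanks, which GlimmerHMM tolerates well, so his ranking may partly reflect the export. Even a much larger gene set might only make up that loss.

He should retrain both on the same genes at 250, 500 and 1,000 bases per side, pick each program's length by exon sensitivity and specificity on separate tuning genes, and compare the winners on an untouched chromosome. No length is established for all genomes, so GlimmerHMM may still come out ahead.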